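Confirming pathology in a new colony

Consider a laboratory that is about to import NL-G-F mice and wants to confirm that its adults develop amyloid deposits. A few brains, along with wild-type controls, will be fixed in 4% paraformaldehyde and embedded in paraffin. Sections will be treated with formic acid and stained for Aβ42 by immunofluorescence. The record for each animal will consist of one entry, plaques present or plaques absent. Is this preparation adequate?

Use the paraformaldehyde protocol as it stands. Fixative choice matters when plaque edges or Aβ38 are being interpreted, because NL-G-F plaques have diffuse Aβ38 halos after paraformaldehyde and look compact after Bouin's or Davidson's fluid. Such questions call for comparing fixatives between hemispheres of the same animal. This laboratory asks only whether plaques exist, and after formic acid retrieval Aβ42 marks them either way. A second fixative would not change the entry. Stain the sections alongside the wild-type controls and score each animal as planned.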